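When does a sample stop changing? Think of a tiny worm, warmed in detergent and protease to extract its RNA. You recover plenty, but it can be badly fragmented, probably because the worm's nucleases stay active while its tough coat slowly gives way.

Or think of mouse blood, cleanly drawn and put on ice. Two hours later, most of the plasma arginine may be gone, probably turned into ornithine by arginase. Neither sample stopped changing just because someone had begun to process it.

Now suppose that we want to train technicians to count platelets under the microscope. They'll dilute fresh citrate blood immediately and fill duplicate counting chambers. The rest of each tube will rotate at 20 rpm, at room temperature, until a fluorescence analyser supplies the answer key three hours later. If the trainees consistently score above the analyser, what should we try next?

You might propose more training. But we're comparing a prompt measurement with a delayed one, and delay eats into whatever was there at first. Our single platelets are like the intact RNA or the arginine, and the rotator is our warm bath or ice bucket. They aren't being digested, but they are vanishing into clumps. The answer key will be low, and we could fail people for counting correctly.

Remember that gentle mixing adds to this loss. It takes citrate from about 16% lost in three hours to about 30%, so a mildly low analyser result probably comes from normal blood. Magnesium sulfate, steady when upright, loses about as much when rotated. So repeat the exercise with both counts made immediately. If the analyser must wait, use EDTA for both, from donors who don't clump in it, because those counts barely change.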